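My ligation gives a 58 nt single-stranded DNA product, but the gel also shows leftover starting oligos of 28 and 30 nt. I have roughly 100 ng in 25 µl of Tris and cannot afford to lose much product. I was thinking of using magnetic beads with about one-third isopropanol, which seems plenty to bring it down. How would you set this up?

Raise the final isopropanol to 44%. At one-third, over nine-tenths of your product would stay in solution, because a 58-mer needs about 39% even for half recovery. At 44%, expect close to nine-tenths to bind, with very little of either starting oligo.

The total volume is 25/(0.625 − 0.44), or 135 µl. Add 50.7 µl of SPRI beads (20% PEG, 2.5 M NaCl), giving 7.5% PEG, and 59.5 µl of pure isopropanol. Your beads may shift the cutoff, so first measure recovery of spare oligos of these lengths at 41%, 44% and 47%.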